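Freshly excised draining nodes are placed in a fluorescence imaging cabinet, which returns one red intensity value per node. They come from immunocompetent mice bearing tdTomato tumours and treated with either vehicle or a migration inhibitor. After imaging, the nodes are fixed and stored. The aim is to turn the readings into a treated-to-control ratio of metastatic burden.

Background-corrected brightness is T + M + F: tumour cells, macrophage uptake, and tdTomato retained on follicular dendritic cells. F arises even without metastasis. When it is large and similar between groups, (T₁ + M₁ + F)/(T₂ + M₂ + F) approaches one. Excluding CD45-positive cells would remove M but leave F.

Recovering T therefore requires sections. Stain CD21/35 and IgD, discard signal on follicular networks, and measure only intact, reporter-filled tumour cells. Since T also depends on growth, compare size-matched primaries. Evidence for F comes from one model, so measure it separately.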